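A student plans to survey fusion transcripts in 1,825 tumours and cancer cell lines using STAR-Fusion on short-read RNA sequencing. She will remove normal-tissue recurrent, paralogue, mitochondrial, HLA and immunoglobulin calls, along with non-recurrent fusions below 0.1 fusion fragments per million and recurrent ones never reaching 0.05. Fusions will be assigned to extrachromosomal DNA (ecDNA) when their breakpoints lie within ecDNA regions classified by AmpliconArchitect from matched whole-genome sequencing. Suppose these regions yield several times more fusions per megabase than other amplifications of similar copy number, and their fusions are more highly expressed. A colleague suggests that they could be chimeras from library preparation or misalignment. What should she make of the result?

Let's ask what an artefact would have to do here. It must produce several times more fusions in ecDNA than in other amplifications of similar copy number, processed through the same pipeline.

Misalignment mostly arises from homologous or highly variable sequences. We have removed the main offenders, along with calls recurring in normal tissue, and have little reason to expect the remainder to favour ecDNA severalfold.

Library chimeras deserve more thought, because template switching increases with transcript abundance, and ecDNA can express more per copy. But these events are mostly scattered, weakly supported junctions, often away from splice sites, which STAR-Fusion and the abundance filters disfavour. Some will survive, since 0.1 per million is only five fragments in a 50-million-fragment library. If they drove the excess, though, we would expect a pile of calls near the threshold, whereas her ecDNA fusions are more highly expressed. We also have independent DNA evidence that these regions are rearranged, providing a direct source of real fusions.

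She should therefore read the result as a real enrichment of expressed fusions in ecDNA regions. Matching RNA junctions to compatible structural variants in her genome data, allowing for splicing, would answer the colleague directly and validate individual candidates.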